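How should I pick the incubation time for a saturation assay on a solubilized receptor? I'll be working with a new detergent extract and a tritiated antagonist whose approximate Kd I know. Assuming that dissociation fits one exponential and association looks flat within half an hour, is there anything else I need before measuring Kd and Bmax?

You need a much longer association curve. Solubilized receptors can overshoot, so that early flat stretch could be a peak. Single-exponential dissociation doesn't exclude this, and the five-half-life shortcut presupposes one-step binding.

Measure specific binding near Kd after 20 minutes and 1, 3, 9, 15, and 21 hours. If it is still increasing, go longer. If it falls without levelling, suspect inactivation and try a lower temperature. If it simply rises and stays there, use the first stable time. If it peaks and then steadies lower down, run your saturation assay on that plateau.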